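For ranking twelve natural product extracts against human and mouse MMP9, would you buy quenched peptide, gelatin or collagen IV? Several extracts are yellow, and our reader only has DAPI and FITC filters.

I'd buy fluorescein DQ gelatin. It suits your FITC filters, both human and mouse MMP9 cleave it well, and it is cheap enough for full dilution series. The usual Mca/Dnp peptides need about 325/395 nm, which DAPI filters match poorly, and yellow extracts often absorb strongly there. DQ collagen IV, a human protein, is cleaved slowly, and at around 1 nM enzyme it may give a usable window only with human MMP9, leaving no mouse signal to inhibit.

Start with 100 µL in black plates, using 10 µg/mL gelatin in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM CaCl2 and 0.05% Brij-35. Activate proenzymes with APMA (a toxic mercurial) as the supplier directs, then titrate each from 0.1 to 5 nM to find similar, linear rates. Preincubate for 30 minutes with eight threefold extract dilutions from 100 µg/mL, keeping DMSO constant at 1% or less. Add substrate, read for an hour at 37 °C, and rank by IC50 from the initial slopes, separately for each species.

Yellow extracts can still interfere in the FITC channel, so include these controls:

- Run each extract concentration with substrate but no enzyme to reveal its own fluorescence.
- Add each concentration to predigested gelatin to measure quenching, which otherwise looks like inhibition. Correct modest losses, and distrust concentrations that remove more than about 30% of the signal.
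- Put vehicle and 10 µM GM6001 wells on every plate to define full and zero activity.

Check the pH at the top concentration too, since acidic extracts dim fluorescein.

Tannins are the likeliest false positives because they bind both gelatin and enzymes. Retest the best extracts with 0.1 mg/mL BSA or after PVPP treatment, where a large loss of potency suggests nonspecific binding or polyphenols.

A quenched peptide with a FAM label also fits your filters and makes a good confirmation assay, or a better primary one if the extracts are tannin-rich. If color overwhelms the readings, follow digestion of unlabeled gelatin by SDS-PAGE. Buy collagen IV only if you need to make a basement membrane claim about the winners, and check that each enzyme cleaves it before adding extracts.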